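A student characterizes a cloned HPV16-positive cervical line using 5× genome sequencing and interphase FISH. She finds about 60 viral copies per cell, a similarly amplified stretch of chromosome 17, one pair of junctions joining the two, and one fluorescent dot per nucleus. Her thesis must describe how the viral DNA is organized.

At 5×, unamplified junctions can go undetected.

1. What could she be missing?

She could miss a virus-only tandem array, which has just two host junctions. Neither one dot nor similar amplification excludes it.

2. How could she see it?

She should hybridize combed DNA with differently colored viral and flanking probes, classifying about 100 virus-bearing fibers, whether or not flank appears.

3. How many copies alternate with host DNA?

Approximately 60 × f do, where f is the junction bands' share of viral signal on a single-cutter Southern blot. Unit-length bands represent tandem repeats or episomes, which a noncutting digest distinguishes.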